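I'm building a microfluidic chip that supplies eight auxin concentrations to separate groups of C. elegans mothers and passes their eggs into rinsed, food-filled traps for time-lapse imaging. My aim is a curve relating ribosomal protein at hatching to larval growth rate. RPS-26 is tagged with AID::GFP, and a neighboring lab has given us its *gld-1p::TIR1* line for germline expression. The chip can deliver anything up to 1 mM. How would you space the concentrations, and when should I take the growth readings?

Replace *gld-1p::TIR1* with *sun-1p::TIR1* before you assign any channels. The line you were given can leave hatchling RPS-26 at normal levels even at 1 mM, so all eight groups could look alike despite perfect delivery. Why it fails is unresolved. The *sun-1p* driver, which is active in the germline and early embryo, does lower the protein.

Once both loci are homozygous, expose mothers for 24 hours from L4 at 25°C. Reserve a channel for the same strain without auxin, and spread the others around 250 µM. That concentration gives a reduction of roughly a tenth on plates. Uptake may differ under flow, and the driver evidence is limited, so verify it by comparing background-subtracted GFP per body area at hatching.

Image every 10 minutes, estimate volume from straightened outlines, and apply a three-point median filter. Take the robust slope of ln(volume) between 2.5 and 6 hours after hatching. Protein and growth largely recover during L1, so later readings could flatten your curve. Any slowing will reflect hatching with less protein, whether it was lost in the mother or the embryo.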